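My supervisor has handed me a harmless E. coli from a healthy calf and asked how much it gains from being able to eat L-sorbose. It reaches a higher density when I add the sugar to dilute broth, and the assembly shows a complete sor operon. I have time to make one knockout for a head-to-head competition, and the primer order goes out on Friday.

My instinct was to remove sorAM, but other phosphotransferase transporters may admit sorbose, leaving me with two competitors that both eat it. I'll order primers for an in-frame deletion of sorE, the pathway's reductase gene.

The evidence is slim, so I'll watch washed cells on sorbose alone for three days, beside parent and carbon-free controls. I'll also grow the mutant by itself in broth with and without sorbose. Poorer growth with it means sensitivity, possibly from trapped sugar phosphate. Unless a lower dose removes that, my competition measures harm and lost food together.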